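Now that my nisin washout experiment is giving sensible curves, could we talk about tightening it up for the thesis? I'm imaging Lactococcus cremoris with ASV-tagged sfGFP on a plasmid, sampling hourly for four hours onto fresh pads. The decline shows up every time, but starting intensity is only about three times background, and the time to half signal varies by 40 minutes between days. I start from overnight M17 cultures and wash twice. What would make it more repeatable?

I'd standardise the cells' growth state first, because it affects both nisin induction and how quickly GFP is degraded and diluted. Overnight cultures vary in acidity and time spent in stationary phase. Start from a fresh colony, dilute the overnight about 1:100 into M17 with 0.5% glucose and antibiotic at 30 °C, and induce at a fixed OD600 of around 0.3 for exactly 60 minutes. Use one batch of medium throughout.

Next, make the nisin consistent. It sticks to plastic and loses activity at neutral pH, so freeze single-use aliquots in 0.05% acetic acid and dilute just before use. Titrate once from about 0.1 to 10 ng/ml and choose the lowest dose giving near-maximal signal without slowing growth. Keep your two washes, but use prewarmed medium, change tubes and fix the timing. Resuspend to the same low OD, around 0.05, so the culture doesn't acidify much during the chase.

For better contrast, rinse each sample and mount it on PBS pads at pH 7.2 to 7.4, since M17 is autofluorescent and acid dims GFP. Standing cultures are short of oxygen, so allow the same short aeration period for maturation before every image. Focus in phase and expose each field once. Threefold over background is workable, and I'd only change the construct if these steps fail. In that case, try the milder LDD tag ending, which in Streptococcus pyogenes leaves cells brighter than ASV yet still decays over hours. Lactococcus may differ, so first check its decay against untagged GFP after blocking translation.

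Hourly sampling may itself explain much of the 40 minute spread. Sample every 15 to 20 minutes for the first two hours, measure a few hundred cells, subtract the signal from uninduced cells, and fit the decline after any initial plateau. Record OD too, because subtracting growth rate from the fitted decay rate separates degradation from dilution.

Finally, run two parallel cultures on each of at least three days, with a bead slide and ideally an untagged control. If duplicates disagree, look at handling. If only days differ, look at the starter and nisin. Report days as your replicates.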